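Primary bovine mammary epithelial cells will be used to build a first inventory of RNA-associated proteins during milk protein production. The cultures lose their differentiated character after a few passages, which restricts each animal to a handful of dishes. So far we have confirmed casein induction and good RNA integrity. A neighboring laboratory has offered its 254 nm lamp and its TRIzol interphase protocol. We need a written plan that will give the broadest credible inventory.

Discovery samples will receive 0.1% formaldehyde in PBS for 10 minutes at room temperature and a 5-minute quench in 125 mM glycine. The lamp would crosslink only a small share of bound protein, wasting cells we cannot replace. Gentle fixation should yield considerably more.

Each sample will be lysed in 1 mL TRIzol and separated with 200 µL chloroform, for three rounds in total. The methanol-precipitated interphase will be resuspended, heated at 95 °C for 20 minutes, cooled and digested with RNase A/T1. A last separation will release proteins into the organic phase.

The evidence for this approach comes from HEK293T cells and few markers. One bovine culture will therefore supply matched formaldehyde, UV, uncrosslinked and no-RNase preparations. We will measure the gain by blotting, and proceed if hnRNP C recovery depends on RNase while actin and histone H3 are excluded.

We will discard glycoproteins, which reach the interphase without RNA. Inventory entries will be called RNA-associated, and the lamp will be reserved for establishing which important ones bind directly.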